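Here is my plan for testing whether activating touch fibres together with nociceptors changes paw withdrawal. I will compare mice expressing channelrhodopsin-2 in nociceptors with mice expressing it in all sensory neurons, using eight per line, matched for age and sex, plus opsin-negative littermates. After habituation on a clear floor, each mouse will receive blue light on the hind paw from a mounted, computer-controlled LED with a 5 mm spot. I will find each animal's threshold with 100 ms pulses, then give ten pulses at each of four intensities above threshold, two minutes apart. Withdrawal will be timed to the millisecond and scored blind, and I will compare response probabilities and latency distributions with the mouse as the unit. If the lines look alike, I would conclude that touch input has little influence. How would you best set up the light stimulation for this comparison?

Blue light can be seen and can warm skin, but your opsin-negative littermates will show whether either causes withdrawal. The mounted LED and fixed spot remove most delivery variation, and two minutes between pulses should allow channelrhodopsin to recover. Contact with the floor supplies some touch input in both lines, so you are testing the effect of additional touch activity, which is reasonable.

What does the pulse itself impose on the nerves? Channelrhodopsin opens within milliseconds, so an abrupt flash makes many afferents fire almost together. That synchronous volley sums very effectively in the spinal cord, and withdrawal may be triggered by the first spikes. Touch-driven inhibition could substantially alter the response to gradually building nociceptor activity yet be overwhelmed by such a volley. Testing only above threshold makes this worse, because response probabilities approach their ceiling and latencies approach the minimum set by conduction and movement. Millisecond timing cannot recover a difference that the stimulus has compressed.

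Scaling to each animal's threshold could conceal more. If touch input shifts that threshold, you would compensate with a different light intensity and remove part of the effect. The lines could then look alike even though touch strongly influences withdrawal, so your proposed conclusion would not follow.

Slowly increasing light recruits fibres at different moments and gives inhibition time to act. It has its own limitation, since rapidly adapting touch fibres may respond poorly, but it tests a condition that more pulse intensities cannot reach.

I would make the main comparison a linear ramp over roughly fifteen seconds, identical in absolute irradiance for every mouse, and keep your pulses as the synchronous comparison. Measure irradiance at withdrawal, treating trials without a response as censored. Give the opsin-negative mice the full ramp too, since longer illumination makes heating more plausible. I am fairly confident that this is the more sensitive test, but less sure which way the lines will differ. Because their nociceptors may express different amounts of opsin, even a clear difference would support a role for touch without proving it.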